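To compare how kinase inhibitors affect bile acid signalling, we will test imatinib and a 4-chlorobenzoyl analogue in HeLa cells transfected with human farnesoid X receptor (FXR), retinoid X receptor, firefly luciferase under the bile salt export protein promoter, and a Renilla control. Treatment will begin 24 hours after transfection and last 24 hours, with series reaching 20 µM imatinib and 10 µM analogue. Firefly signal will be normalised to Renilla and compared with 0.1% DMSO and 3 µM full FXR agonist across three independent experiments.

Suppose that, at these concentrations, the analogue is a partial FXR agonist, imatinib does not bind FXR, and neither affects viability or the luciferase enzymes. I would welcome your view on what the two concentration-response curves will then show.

I think of this reporter as built for cell-permeable nuclear receptor ligands that leave general transcription alone. Kinase inhibitors meet the permeability requirement, but could alter receptor phosphorylation or the promoter driving Renilla. To mimic agonism, though, imatinib would have to shift one promoter substantially relative to the other. HeLa cells are not driven by BCR-ABL, and with viability and both enzymes unaffected, I would expect modest drift at most, which the separate raw signals would help identify.

I also wonder about the retinoid X receptor, since its agonists can activate this heterodimer without binding FXR. Those ligands are typically compact, lipophilic carboxylic acids, however. Imatinib and its analogue are poor matches for that pocket, so I have little reason to expect a signal by that route.

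I therefore expect the analogue to give a concentration-dependent rise in firefly/Renilla above DMSO, levelling off below the 3 µM full agonist response, provided 10 µM approaches saturation. Imatinib should stay approximately flat at the DMSO level through 20 µM. I would report the analogue's EC50 and its plateau as a percentage of the baseline-subtracted full agonist response, and fit no EC50 for imatinib.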